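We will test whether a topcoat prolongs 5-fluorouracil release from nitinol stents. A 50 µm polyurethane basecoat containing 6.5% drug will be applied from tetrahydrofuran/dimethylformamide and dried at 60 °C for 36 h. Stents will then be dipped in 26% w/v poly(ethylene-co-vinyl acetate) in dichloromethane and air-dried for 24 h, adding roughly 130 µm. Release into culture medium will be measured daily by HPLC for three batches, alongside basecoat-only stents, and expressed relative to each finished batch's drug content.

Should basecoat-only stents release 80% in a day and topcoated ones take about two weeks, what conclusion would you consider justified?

You would be justified in concluding that adding the topcoat substantially prolongs 5-fluorouracil release under these conditions, extending the time to 80% release roughly fourteenfold, provided the three batches agree.

The result makes physical sense. A small, polar drug escapes quickly from a thin polyurethane film in direct contact with medium. Covering that film with about 130 µm of hydrophobic poly(ethylene-co-vinyl acetate) slows both water entry and outward drug diffusion. HPLC measures the drug directly, and daily sampling easily resolves one day from two weeks.

One might wonder about the second dip, since dichloromethane can swell polyurethane and might carry drug into the topcoat. However, 5-fluorouracil dissolves poorly in dichloromethane, and a viscous, fast-drying solution gives it limited opportunity to move. More decisively, drug carried towards the surface would escape sooner, shrinking the difference between the groups. It could not account for the delay, and a two-week profile would itself show that the barrier works despite any mixing at the interface. Any drug lost to the dipping bath is also accounted for, because you express release against the content of the finished stents, so a lower load will not masquerade as slower release.

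The basecoat-only comparison is the right one for your question, and you can report the topcoat as an effective means of sustaining release in culture medium.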